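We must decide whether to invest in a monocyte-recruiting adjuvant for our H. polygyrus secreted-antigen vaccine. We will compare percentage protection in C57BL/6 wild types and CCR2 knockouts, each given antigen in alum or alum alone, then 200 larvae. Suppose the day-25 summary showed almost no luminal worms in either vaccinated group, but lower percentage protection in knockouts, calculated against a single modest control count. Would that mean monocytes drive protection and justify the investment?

It would not, as the origin of the percentage shows.

Protection within a genotype is 100 × (1 − V/A), where V and A are the mean vaccinated and adjuvant-only burdens. Both means include only mice alive on counting day.

Under these conditions, adjuvant-only knockouts die or need culling with intestinal bleeding 7–9 days after challenge. Their A is therefore missing, or comes from an exceptional survivor. For any V above zero, a smaller A lowers calculated protection without any change in the vaccinated mice. The difference between genotypes inherits that flaw.

A usable contrast must contain only groups that survive. Identify them by challenging a few co-housed littermates per group and monitoring to day 14 with humane endpoints, particularly on days 6–10. If only knockout controls are vulnerable, compare knockout V directly with wild-type V, letting wild-type A confirm infection. Check the gut wall for live worms and list survival with each mean.

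Here, two near-zero values of V would mean that luminal clearance persists without CCR2. Do not fund the adjuvant on that percentage.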